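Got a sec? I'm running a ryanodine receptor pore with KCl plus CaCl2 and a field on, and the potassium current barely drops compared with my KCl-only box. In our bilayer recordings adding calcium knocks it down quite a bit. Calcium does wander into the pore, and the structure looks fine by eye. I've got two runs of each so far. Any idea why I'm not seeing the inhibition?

My best bet is that calcium isn't occupying the filter long enough under your simulated conditions. It reduces potassium current by competing for that region, so visiting the vestibule isn't enough. Plot each calcium's axial position over time and compare potassium flux with and without calcium in the filter, then work through these:

1. The conditions may differ from your recordings. Several hundred millivolts can sweep calcium through, and high KCl outcompetes it. Even 200 mV may weaken the block, though the threshold for RyR is uncertain. Match the concentrations and current direction, and rerun both boxes at about 100 mV or less (field times box height) to see whether the inhibition appears. Check bulk calcium too, since the acidic vestibules can deplete a small box.

2. Two runs may be too few. With 100 crossings per condition, the current ratio is uncertain by at least 14%. If occupancy is still rising or differs between runs, use about five longer repeats, some starting with calcium in the filter.

3. The calcium model may be wrong. Suspect this if occupancy stays low under matched conditions, or potassium passes bound calcium freely. Check the calcium-carboxylate corrections and try the multisite calcium model from Chen Song's group.

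Before spending GPU time, check whether your recordings show a smaller open-channel amplitude or a lower open probability. Millimolar cytosolic calcium also inhibits gating, which a pore-only simulation won't reproduce.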